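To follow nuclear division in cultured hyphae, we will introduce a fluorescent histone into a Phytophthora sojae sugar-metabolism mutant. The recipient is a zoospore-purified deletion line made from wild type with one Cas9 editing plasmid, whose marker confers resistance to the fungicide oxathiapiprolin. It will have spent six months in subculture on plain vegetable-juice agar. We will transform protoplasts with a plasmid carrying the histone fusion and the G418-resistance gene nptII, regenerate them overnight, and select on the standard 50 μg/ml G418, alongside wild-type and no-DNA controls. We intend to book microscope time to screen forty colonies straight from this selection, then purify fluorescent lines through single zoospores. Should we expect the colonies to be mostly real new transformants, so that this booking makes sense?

The recipient has been transformed once already, so my first question is whether it could already resist G418. Many Phytophthora editing plasmids carry nptII, and a retained copy would let protoplasts grow without taking up anything new. Six months without selection would not guarantee its loss, particularly if it had integrated. However, this line came from wild type using a single plasmid marked with oxathiapiprolin resistance. That resistance comes from an altered oxysterol-binding protein relative, whereas G418 attacks the ribosome. Even a retained, fully expressed marker would therefore give no protection.

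Could the metabolic deletion distort selection instead? A sugar-metabolism defect might slow growth or wall regeneration, but that would tend to reduce the number of colonies without increasing the share of false ones. I see no specific route from it to aminoglycoside resistance. The dose of 50 μg/ml is standard for this species, overnight regeneration is routine, and the no-DNA control would expose unexpected background growth before anyone sat down at the microscope.

Real transformants will not all be usefully fluorescent, since silencing and variable expression are common in Phytophthora. Still, if only one in five were bright enough, forty colonies would yield about eight candidates. Even at one in ten, the chance of finding none is 0.9 to the fortieth power, or about 1.5 percent. Primary colonies may also mix transformed and untransformed nuclei, because protoplasts can contain several. That does not prevent spotting labelled nuclei, and since zoospores normally carry one nucleus, the planned purification resolves the mixture.

Yes, I would expect most colonies to be real new transformants, and I am fairly confident of that. Nothing in this strain's history should undermine G418 selection, and forty is a sensible number to screen, so go ahead with the booking as planned.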